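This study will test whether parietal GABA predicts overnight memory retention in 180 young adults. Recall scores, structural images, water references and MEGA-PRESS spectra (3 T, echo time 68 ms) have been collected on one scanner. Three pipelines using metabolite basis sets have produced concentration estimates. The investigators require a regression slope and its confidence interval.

Before any regression, we will plot each pipeline's average components over the data and reject those whose GABA covers 3.2 ppm or whose baseline bulges at 3.0 ppm. Residual size will not decide, because GABA can engulf unmodelled macromolecules and the adjacent artefact, improving apparent fit while degrading the individual differences our slope depends on. As an indirect check, we will compare rank correlations between grey matter fraction and water-referenced estimates before tissue correction, omitting bivariate outliers and bootstrapping participants. Any clearly weaker pipeline will be dropped, and the choice fixed before recall is modelled.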